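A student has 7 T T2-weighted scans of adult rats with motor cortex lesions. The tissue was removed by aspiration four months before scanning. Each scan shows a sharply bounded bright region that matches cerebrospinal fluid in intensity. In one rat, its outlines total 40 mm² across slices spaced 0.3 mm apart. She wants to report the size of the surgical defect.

**When does brightness exaggerate damage?** It does so during acute oedema. One hour after NMDA, the signal peaks and distinguishes successful infusions from failures or vehicle, but averages about fivefold too large. Final size then needs NeuN, since low-power cresyl violet misses half or more. Findings differ across labs, so verify this histologically.

**Does that apply here?** No. Four months after aspiration, the oedema has resolved, and the brightness is fluid occupying the cavity.

**What should she report?** She should use the ordinary calculation, 40 mm² × 0.3 mm, and report a 12 mm³ cavity.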